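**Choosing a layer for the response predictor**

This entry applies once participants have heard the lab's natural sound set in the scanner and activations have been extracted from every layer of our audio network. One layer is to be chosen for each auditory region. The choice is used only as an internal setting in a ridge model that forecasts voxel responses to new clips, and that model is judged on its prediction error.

1. Confirm the purpose. Claims that a region corresponds to a layer need both regression and representational similarity analysis, because each can reliably favor different layers. Here ridge prediction is itself the goal, so the metric is already settled.
2. Choose the layer by cross-validated ridge error, as usual. Ignoring unhelpful features benefits a predictor, and a second metric would not change the decision.
3. Resample participants to check stability, since sampling noise still matters.
4. Report error on clips withheld from selection, because selection inflates the winner's score.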